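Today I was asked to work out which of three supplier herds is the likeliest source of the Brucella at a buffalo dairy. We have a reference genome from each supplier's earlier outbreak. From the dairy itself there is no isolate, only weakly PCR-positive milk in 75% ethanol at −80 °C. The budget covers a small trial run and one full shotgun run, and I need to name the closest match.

I must remove host DNA before breaking the bacteria, or buffalo reads will leave too little coverage for matching. Ethanol storage does not rule that out. I'll pellet 4 mL at 16,000 × g, discard all the liquid, resuspend in 200 µL of PBS and use HostZERO. As the evidence is slim, my trial will check enrichment against undepleted portions and negative milk, with kit blanks to expose reagent Pseudomonadaceae. Then I'll collect roughly 4,000 Brucella reads and pick the reference with the fewest SNPs per covered base, which indicates that strain or a close relative.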